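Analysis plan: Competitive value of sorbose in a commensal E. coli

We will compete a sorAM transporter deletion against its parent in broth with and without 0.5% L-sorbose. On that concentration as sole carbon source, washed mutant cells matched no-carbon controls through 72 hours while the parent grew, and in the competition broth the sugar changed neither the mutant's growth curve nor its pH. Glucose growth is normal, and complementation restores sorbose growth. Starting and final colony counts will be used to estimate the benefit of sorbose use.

The usual choice is to compare the transporter mutant directly with its parent, and we will do so. That comparison misleads when another phosphotransferase system carries the sugar to the remaining enzymes, letting the mutant share the benefit. Deleting the reductase gene sorE would then be preferable. Our mutant, however, fails to grow on sorbose over three days and gains nothing from it in the assay broth. There is no meaningful bypass under these conditions, so no new construct is needed.

For each independent culture, the competitive index will be the final mutant-to-parent ratio divided by the starting ratio. We will compare mean log indices between the two media and report the difference with a 95% confidence interval.

The index should be near one in unsupplemented broth. A lower index with sorbose will be interpreted as the cost of losing that nutrient, since the unchanged growth curve also shows no inhibition of the mutant. The conclusion will apply to this strain, broth and concentration.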